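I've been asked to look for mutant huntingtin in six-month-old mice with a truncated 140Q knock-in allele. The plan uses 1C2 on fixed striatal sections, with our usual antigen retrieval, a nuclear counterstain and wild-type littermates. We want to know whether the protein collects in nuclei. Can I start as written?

I'll be seeking a short, scarce protein through an epitope it shares with longer forms. Having an epitope doesn't guarantee that it is recognised in every preparation, so a change of assay can produce a false negative. On direct westerns from such mice, 1C2 can miss the exon 1-sized fragment that mEM48 reveals on nitrocellulose. Reports differ, and anyone blotting it should check against a repeat-matched exon 1 control.

That failure concerns extracted protein on a membrane, though. Mine will stay in tissue sections, where 1C2 does stain nuclear huntingtin. I'm using the antibody in an assay where it is known to work, so I'll keep 1C2, stain both genotypes together and score the nuclei as planned.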